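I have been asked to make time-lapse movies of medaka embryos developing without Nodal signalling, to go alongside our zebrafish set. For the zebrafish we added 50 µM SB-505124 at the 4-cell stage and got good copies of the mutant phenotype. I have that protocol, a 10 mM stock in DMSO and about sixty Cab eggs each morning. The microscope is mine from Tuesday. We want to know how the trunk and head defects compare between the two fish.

My instinct is to dose straight after collection so that no signalling escapes. But medaka given this drug before the blastula stage have been reported to disintegrate, for unknown reasons. Copying our 4-cell start would probably leave me filming debris, so Tuesday has to be planned around an afternoon addition.

I also need less drug. Tough as the chorion is, medaka respond to 7.5 µM, about a seventh of our usual dose.

In the morning I will separate the eggs with forceps, keeping the chorions on. They will go into 24-well plates at 28 °C in drug-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.

Around 6–8 hours after fertilization I will look for blastulae, stages 10–11. This is the check that matters most. The females may not have spawned together, so I must go by morphology and set younger embryos aside. Nor can I drift into gastrulation, because Nodal will have acted by then.

Each 1 mL well needs 1,000 µL × 7.5 µM ÷ 10,000 µM = 0.75 µL of stock, which stays in. Sibling controls get the same volume of DMSO. I will image every 5 minutes at 28 °C from about 8 to 45 hours after fertilization.

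I should not judge the movies before late segmentation, since yolk, oil droplets and filaments obscure earlier defects. I am looking for intact embryos with missing somites, severe central nervous system defects and often cyclopia. Any that disintegrate get their own column. If only treated embryos fall apart, I will check my staging first. If defects are weak, I will change the concentration and keep the blastula start.

These conditions come from one strain in one laboratory and may not be optimal. With spare eggs I can cross a few starting stages with a few doses, scoring survival and defects separately.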